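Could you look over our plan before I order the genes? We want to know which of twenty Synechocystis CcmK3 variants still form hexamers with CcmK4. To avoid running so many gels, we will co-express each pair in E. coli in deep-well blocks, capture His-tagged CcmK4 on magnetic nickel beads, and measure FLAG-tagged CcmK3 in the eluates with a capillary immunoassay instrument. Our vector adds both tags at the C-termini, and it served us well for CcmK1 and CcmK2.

Move the His tag to the N-terminus of CcmK4, and keep FLAG on the C-terminus of CcmK3. C-terminally tagged CcmK4 appears to be proteolysed, and less of it is recovered when CcmK3 is present. Tagging this pair at the same end also weakens the partner signal. These losses occur before detection, so with your current vector even wild type could read low, leaving little room to distinguish variants.

Build the wild-type pair first. Run it alongside your existing design and a positive control that co-expresses His-tagged and FLAG-tagged CcmK4, which shows what efficient mixing looks like on your instrument. Check these few eluates on a stained gel for intact, abundant bait. Expect a clear CcmK3 signal below the control, because much of the captured material is CcmK4 homo-hexamer.

The advice rests on qualitative blots, mostly with four-histidine tags, so this pilot is your check that it carries over. Then order the variants in the chosen arrangement. Measure bait in every eluate, since a well without bait cannot show that a variant fails to mix.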